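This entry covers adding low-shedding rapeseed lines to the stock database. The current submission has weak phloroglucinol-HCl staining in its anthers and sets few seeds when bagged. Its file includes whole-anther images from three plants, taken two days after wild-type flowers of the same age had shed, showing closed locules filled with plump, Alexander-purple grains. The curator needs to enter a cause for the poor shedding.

1. Enter "failed dehiscence". Pale staining can mislead when opening and contents are unknown, because pale anthers may retain lignin and open normally while their pollen aborts. These anthers are overdue, closed and full of intact grains, so that concern does not apply.

2. Cite the whole-anther images, because they directly establish that pollen is trapped.

3. Note that the staining suggests altered lignin content or composition, since the reagent mainly detects coniferaldehyde residues.

4. Approve the record without extra assays, because the file already answers the question.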